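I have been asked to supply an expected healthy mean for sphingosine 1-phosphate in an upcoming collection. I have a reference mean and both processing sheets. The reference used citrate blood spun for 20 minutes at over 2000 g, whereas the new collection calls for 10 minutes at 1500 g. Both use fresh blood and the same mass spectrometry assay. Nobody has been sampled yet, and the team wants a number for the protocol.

My instinct says that less spinning leaves more platelets and therefore more S1P. But that only helps while platelets dominate the difference. A moderate spin can already remove most of them, and a long, hard one can lift S1P a little, conceivably because packed erythrocytes release some. The reference could be the higher of the two.

First, I need to know what our centrifuge leaves behind, since labs get different platelet clearance for reasons nobody has established. I will spin immediately at the fixed setting and count. If plenty remain, I will add 15,000 g for 10 minutes on the separated plasma before freezing. I also need counts for the reference procedure.

Second, I will classify the preparations from those counts. I would predict a large excess only for platelet-rich plasma. If both are depleted, I can pencil in 0.9 times the reference, labelled as a guess.

Third, I will replace the guess. Support for the rise is narrow and other labs' findings are mixed, so I will process each pilot donor's blood both ways. With d = ln(new/reference) for each of n donors, my factor is exp(mean(d)). Its 95% interval is exp(mean(d) ± t × SD(d)/√n), using t for n − 1 degrees of freedom. The reference mean times that factor goes in the protocol.

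Fourth, I will confirm matching corrections for citrate dilution, because that nominal 10% could mimic or hide the whole shift. I will also check that we use co-eluting deuterated S1P and calibrators in fatty-acid-free albumin.

Finally, if apolipoprotein M is available, I will look for a Spearman correlation with S1P near 0.6. High S1P that tracks it poorly would send me looking for platelets or clots. Hard spinning barely alters that correlation, so I still need the pairs.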